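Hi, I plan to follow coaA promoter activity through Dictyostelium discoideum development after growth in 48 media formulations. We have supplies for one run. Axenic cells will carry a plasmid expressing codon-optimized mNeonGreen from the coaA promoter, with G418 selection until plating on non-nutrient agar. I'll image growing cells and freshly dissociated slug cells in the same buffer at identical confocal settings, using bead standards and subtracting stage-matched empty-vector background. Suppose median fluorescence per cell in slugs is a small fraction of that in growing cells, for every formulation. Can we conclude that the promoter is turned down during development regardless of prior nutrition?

The microscope registers mature, fluorescent mNeonGreen in each cell. That pool depends on transcription, but also on translation, folding, degradation and dilution. To read a fall as promoter shutdown, I need the other terms to stay roughly constant between a feeding amoeba and a slug cell.

The optics seem well covered. Beads handle instrument drift, stage-matched empty-vector cells handle changing autofluorescence, and dissociation into a common buffer removes tissue scattering and differences in external conditions. Plasmid loss after G418 withdrawal is a weak explanation, because cells divide little during development and would still contain the protein already made. Shrinkage and residual division could lower fluorescence per cell, perhaps by around twofold, though hardly to a small fraction alone.

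The protein itself troubles me more. Slugs form after less than a day of starvation. If mNeonGreen were stable over that period, much of it would remain even if transcription stopped at plating. A very large fall therefore suggests that the reporter is being removed or rendered dark. Developing cells consume their own cytoplasm by autophagy and reduce overall translation, so an unchanged promoter could sustain a much smaller fluorescent pool. I do not know mNeonGreen's lifetime in slugs, and neither beads nor empty vector can tell me.

Would agreement across 48 formulations help? Every culture goes through the same starvation with the same fluorescent protein, so a developmental loss of reporter would produce precisely that uniformity. I need a measurement closer to transcription, and with one run I must collect it at the time.

I would not draw the conclusion from fluorescence alone, because the risk of mistaking reporter loss for promoter repression is serious. I would freeze counted aliquots from both stages of every formulation for RT-qPCR of the reporter transcript, using DNase-treated RNA and an external spike-in, since housekeeping transcripts also shift during development. A matching fall in RNA would support downregulation across the media tested, subject to changes in transcript stability, whereas maintained RNA would place the loss downstream of the promoter.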